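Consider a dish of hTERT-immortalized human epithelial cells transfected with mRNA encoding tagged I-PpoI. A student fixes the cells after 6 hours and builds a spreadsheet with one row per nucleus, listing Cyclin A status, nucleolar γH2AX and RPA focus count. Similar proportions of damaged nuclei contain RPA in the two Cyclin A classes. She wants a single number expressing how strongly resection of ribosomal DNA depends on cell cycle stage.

Obtain that number from cells fixed at 1–2 hours, as part of a time course. The reason follows from how nuclei become positive.

For either class at time t after mRNA addition, define

F(t) = RPA-positive damaged cells / all damaged cells.

The observed dependence is then

D(t) = F(t) in S/G2 − F(t) in G1.

Let a be the time when RPA becomes detectable in S/G2, and b the corresponding time in G1. Before a, both fractions are near background, so D is near zero. Between a and b, only the first fraction rises, and D grows. After b, the second rises too, and D shrinks as the first levels off. A small late D is therefore compatible with both identical behavior and a long G1 delay. Replication improves its precision without resolving this ambiguity.

With I-PpoI mRNA, a falls within about 2 hours and b is near 4. The student's sample lies beyond both, which leads to the following procedure.

1. To bracket both onsets, collect cells at 0, 1, 2, 4 and 6 hours. If limited to one sample, take it at 2 hours.
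2. To attribute D to processing, establish comparable early cutting with γH2AX and, preferably, the nuclease tag.
3. To capture early positives, count RPA inside nucleoli as well as at their rims. Caps alone do not qualify.
4. To define background, use inactive nuclease, then compute and plot both fractions.
5. To equate RPA with resection, require RPA2 Ser4/Ser8 phosphorylation and a decrease upon CtIP depletion or MRE11 inhibition.
6. Report early D as the dependence of prompt resection, and describe the later G1 rise separately.

The onset estimates come from few cell lines. For another line or delivery route, evaluate D as soon as both classes are clearly damaged and S/G2 RPA clears background. Nothing in this derivation explains b: persistent breaks from recutting and intrinsically slow G1 resection could produce the same curves.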